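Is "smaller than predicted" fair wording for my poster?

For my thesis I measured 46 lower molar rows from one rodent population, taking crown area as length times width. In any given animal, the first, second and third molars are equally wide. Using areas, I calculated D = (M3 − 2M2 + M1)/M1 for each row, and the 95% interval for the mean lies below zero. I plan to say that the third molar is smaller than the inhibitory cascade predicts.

Areas like yours come from multiplying two dimensions, so their ratios carry changes in both length and width. When width differs between tooth positions, length and area can place the third molar on opposite sides of the prediction. In your animals, though, the three molars are equally wide. That width cancels from the top and bottom of D, and lengths would return the same values. Keep your wording, and show the mean and interval you already have. The third molar is smaller than predicted.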